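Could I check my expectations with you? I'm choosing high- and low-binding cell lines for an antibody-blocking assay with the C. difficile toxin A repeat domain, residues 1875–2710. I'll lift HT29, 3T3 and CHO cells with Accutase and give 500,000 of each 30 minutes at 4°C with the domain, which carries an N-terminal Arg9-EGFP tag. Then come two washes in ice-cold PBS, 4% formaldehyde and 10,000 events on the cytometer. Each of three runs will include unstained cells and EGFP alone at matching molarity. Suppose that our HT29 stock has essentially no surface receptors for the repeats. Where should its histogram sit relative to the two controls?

The obvious reading is that cells without receptors retain nothing, so HT29 should overlap the EGFP control, at or just above the unstained cells. That requires the repeats to be the only sticky part of your fusion, though, and it also carries nine arginines that plain EGFP lacks.

Arg9 is a cell-penetrating peptide that binds heparan sulfate and other negatively charged surface molecules on most mammalian cells, including HT29. Would your handling remove that contribution? Working at 4°C suppresses endocytosis, but electrostatic binding still occurs. Accutase should leave plenty of surface charge, and two PBS washes are poor at stripping polyarginine, which usually takes heparin or trypsin. The formaldehyde then fixes whatever remains in place.

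So I'd expect your HT29 histogram to sit to the right of both controls, even with no receptors for the repeats. How far depends on the protein concentration and how exposed the tag is. Since surface glycosaminoglycans differ between lines, the tag could also change your ranking, and you might choose a "high binder" whose signal a good anti-repeat antibody cannot block.

I'd choose the lines using an EGFP-repeat fusion without Arg9. If you have to keep this construct, add Arg9-EGFP at matching molarity to estimate the tag's contribution, and check how much signal an excess of untagged repeat domain competes away. That competable portion is the better basis for ranking them.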